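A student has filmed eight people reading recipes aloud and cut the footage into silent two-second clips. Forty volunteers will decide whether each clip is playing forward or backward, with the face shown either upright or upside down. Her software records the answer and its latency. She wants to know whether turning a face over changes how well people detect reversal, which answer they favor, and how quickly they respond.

**1. Most people would first shuffle all four conditions into one list. Why does that fall short?**

The volunteers are judging whether a clip looks normal, and orientation supplies a conspicuous but irrelevant answer. Upright may suggest "forward" and inverted may suggest "backward". Unpredictable flips may also distract people, slowing inverted trials most. The shuffle can therefore create bias and speed differences that she would mistake for properties of face perception.

**2. How should she run the session?**

Above all, she should put upright and inverted faces in separate blocks, changing orientation only at a break. Twenty volunteers start upright and twenty start inverted. Within each block, equal numbers of forward and backward clips appear in random order.

She should use the same clips in both orientations and note which contain blinks, since blinks make direction easier to detect and clips without them attract "forward" answers. Accepting responses only after the clip ends keeps viewing time equal.

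**3. How should she analyze and interpret the answers?**

For each volunteer and condition, H is the proportion of forward clips called "forward", and F is the proportion of backward clips called "forward". Sensitivity is d′ = z(H) − z(F), and the criterion is c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Negative c means a preference for "forward".

She should compare d′, c and log reaction time across orientations and check whether the differences depend on block order. She should also test each c against zero, because a general "forward" preference may persist.

With blocks, she can expect the upright sensitivity advantage to remain while the bias and speed differences fade. The evidence is limited, the explanations are hypotheses, and small differences may survive. To check, she could randomly assign people to shuffled or blocked sessions with equal trial counts and test the design-by-orientation interaction.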